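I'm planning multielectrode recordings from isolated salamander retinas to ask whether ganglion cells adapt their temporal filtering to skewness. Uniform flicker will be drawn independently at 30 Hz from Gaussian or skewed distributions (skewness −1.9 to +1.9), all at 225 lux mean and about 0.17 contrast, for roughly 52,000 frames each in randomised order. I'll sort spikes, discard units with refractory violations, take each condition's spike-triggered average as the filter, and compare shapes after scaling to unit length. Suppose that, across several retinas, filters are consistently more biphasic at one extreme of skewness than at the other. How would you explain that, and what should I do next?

Let's start with why a spike-triggered average recovers a filter at all. The method was developed for Gaussian noise, whose spherical symmetry makes everything perpendicular to the true filter average away, whatever the spiking nonlinearity. Our frames are independent and matched in variance, but skewed distributions lack that symmetry.

So let's draw a cell that never adapts, with a fixed filter and a threshold. At each lag, its average contains the term we want, proportional to the filter weight, plus a term proportional to skewness times that weight squared. Squaring removes the sign, so this term enlarges one lobe and shrinks the other. For an OFF cell, the commonest type here, rare dark flashes under negative skew exaggerate the main lobe, making the average more monophasic. Positive skew makes it more biphasic, and ON cells should do the reverse.

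Is that big enough to matter? The fractional distortion is roughly half the skewness, times the unit-length filter weight, times a curvature factor of order one for a thresholded cell. At 30 Hz, only a handful of frames carry the filter, so a peak weight near 0.5 gives a rough distortion of 50%. Scaling cannot undo a change in lobe ratio, and more spikes or retinas will only reproduce it more precisely.

Our likeliest explanation is therefore estimator bias, and this result alone would not demonstrate adaptation. Next, we should fit each cell's filter and nonlinearity in the Gaussian condition, freeze them, simulate spikes to the actual skewed sequences, and repeat the analysis. I expect the same trend to appear. We should then re-estimate the real filters by maximum likelihood with a flexible nonlinearity, or by maximally informative dimensions. We can claim adaptation only if condition-specific filters predict held-out spikes better than a shared filter, with the nonlinearity free to vary in both models.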